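Glance at a gel of an antibody Fab fragment, see one band at 50 kilodaltons, and you might call it pure. Yet some heavy chains pair with each other instead of with light chains. Those dimers weigh about the same and don't bind antigen, so you have less active material than you think.

Now take a reverse transcriptase jumping from its starting template to a second one. We count jumps by product length. But the enzyme can also jump to another copy of the first template, making products of similar length and inflating our count. In both cases, size has been asked to establish identity in a mixture of related things, and the expected one gets all the credit.

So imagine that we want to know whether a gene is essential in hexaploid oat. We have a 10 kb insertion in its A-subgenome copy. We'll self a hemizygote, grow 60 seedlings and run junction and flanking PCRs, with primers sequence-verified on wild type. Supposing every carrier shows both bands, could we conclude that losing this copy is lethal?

Not yet. Our evidence for a surviving intact allele would be just a band of the right length, and the other subgenomes hold related copies, or homeologs. They are our heavy-chain dimers, our wrong jumps. We could be declaring homozygotes dead while they grow in front of us.

What about that verification? Here is the twist peculiar to this assay. Wild-type DNA offers a perfect template, which can win the competition. Interrupt both copies, and the primers may settle for a homeolog.

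So sequence the flanking band from the two-band seedlings themselves. If you find homeolog bases, you have probable homozygotes. Redesign the primers with more 3' mismatches to the homeologs, and those plants should lose the band. If all the reads are on target, suspect an abnormal insertion, perhaps with a deletion or rearrangement, and examine an independent insertion before blaming the gene.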